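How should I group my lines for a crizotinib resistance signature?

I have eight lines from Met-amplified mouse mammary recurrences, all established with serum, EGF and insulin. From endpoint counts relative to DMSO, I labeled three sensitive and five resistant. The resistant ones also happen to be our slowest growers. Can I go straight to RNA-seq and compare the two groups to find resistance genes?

Check those labels first, or your signature could reflect ligand starvation. Amplification doesn't always remove the need for hepatocyte growth factor (HGF), and serum, EGF and insulin may leave it unmet. Nearly idle cells can look resistant.

Ideally, establish fresh cultures with 250 ng/mL HGF from the outset, plus smaller ones without. Run three days of DMSO versus 500 nM crizotinib in both media. Relabel using log2(final count/starting count), only where the matching DMSO wells grew. Evidence is slim and labs' experiences conflict, so verify HGF dependence line by line.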